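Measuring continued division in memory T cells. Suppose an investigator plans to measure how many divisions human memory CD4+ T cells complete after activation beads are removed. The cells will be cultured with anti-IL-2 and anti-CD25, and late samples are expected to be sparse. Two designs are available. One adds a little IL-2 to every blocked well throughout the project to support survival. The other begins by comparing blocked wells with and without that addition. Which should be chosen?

A hasty result from the first design could count divisions driven by the supplement as divisions the cells would have completed anyway. With IL-2 in every well, nothing would expose the error. The second design is the better choice.

The idea behind the supplement is sound. Human naïve T cells strongly activated for 42 hours die under blockade partly because they lack IL-2 signal. Adding 31.6 U/mL IL-2 with the blockers improves their survival over four days without detectably extending division, most clearly in CD4+ cells. Memory cells may respond differently, so they need a check, which runs as follows.

First, label the cells with a division-tracking dye. Activate them for 42 hours with one anti-CD3/CD28 bead per cell and 100 U/mL IL-2. Remove the beads and wash twice.

Second, split the cells among three conditions. One receives 5 µg/mL anti-IL-2 (MQ1-17H12) and 1 µg/mL basiliximab, which blocks CD25. Another receives both antibodies plus 31.6 U/mL recombinant human IL-2. The last receives plain medium and shows division including any effect of the cells' own IL-2. Seed enough blockers-only wells to give a readable late comparison.

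Third, count live cells in each generation daily for four days, using counting beads to obtain absolute numbers. Divide the count in generation i by 2^i to obtain its cohort number, C_i. For example, 800 cells in generation three represent 100 starting cells. The sum ΣC_i tracks survival, and mean division number is Σ(i × C_i)/ΣC_i.

Finally, compare the supplemented wells with the blockers-only wells. Success means higher late cohort totals together with a matching mean division number. A higher raw count is insufficient, since extra division also produces more cells.

If blockers alone leave enough cells for a clear plateau, the supplement is optional. If it increases division, try a lower dose first and repeat the comparison. If it improves thin counts and the means match, adopt it for the project.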